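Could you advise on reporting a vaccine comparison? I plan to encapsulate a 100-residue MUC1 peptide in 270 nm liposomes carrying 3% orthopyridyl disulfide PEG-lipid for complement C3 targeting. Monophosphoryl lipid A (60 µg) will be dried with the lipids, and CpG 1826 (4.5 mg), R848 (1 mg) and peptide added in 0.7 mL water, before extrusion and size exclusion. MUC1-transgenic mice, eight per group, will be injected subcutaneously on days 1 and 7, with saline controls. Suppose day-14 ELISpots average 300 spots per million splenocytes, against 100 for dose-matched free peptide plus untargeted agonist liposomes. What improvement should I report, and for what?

An ELISpot counts cells secreting cytokine during restimulation, so it sits several steps downstream of liposome uptake. Three TLR agonists could raise spots that have nothing to do with MUC1, which saline mice wouldn't reveal. However, both vaccine groups receive the agonists, and a week after the boost most innate activation should have subsided. Background would need to differ by around 200 spots per million to explain your gap, which is unlikely. Subtract each mouse's no-peptide wells as usual.

I also considered whether loading the agonists could spoil C3 targeting. The reactive disulfide groups sit at the ends of PEG chains, while monophosphoryl lipid A is a minor membrane component and the retained CpG and R848 are mostly inside or in the bilayer. Size exclusion removes free material. The cargo would have to mask or consume most of those groups, and there is little reason to expect that. Failed targeting also wouldn't manufacture a higher spot count.

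What matters more is what you would see if targeting added nothing. You could still get 300 against 100, because your test vaccine also puts the peptide in a particle together with its adjuvants, whereas the comparator leaves it free. Encapsulation and delivery to the same antigen-presenting cell can plausibly give a threefold gain on their own. That limits the attribution, but the comparison between formulations remains valid.

Report an approximately threefold higher day-14 ELISpot response, or 200 additional spots per million splenocytes, for the complete C3-targeted, co-encapsulated vaccine over free peptide plus untargeted agonist liposomes. Use background-subtracted values, and state the matched doses as measured after size exclusion, since much of the input won't be retained. Describe it as improved cellular immunogenicity of the formulation as a whole. Assigning a share to C3 targeting would need an otherwise identical peptide-loaded liposome lacking the orthopyridyl disulfide group.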